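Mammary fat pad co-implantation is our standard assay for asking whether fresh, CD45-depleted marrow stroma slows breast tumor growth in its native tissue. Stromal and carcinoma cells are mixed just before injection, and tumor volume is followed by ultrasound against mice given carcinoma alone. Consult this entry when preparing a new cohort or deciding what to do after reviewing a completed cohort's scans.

1. Begin near one stromal cell per ten tumor cells, because suppression evident there can dwindle at equal numbers and disappear at twice as many.

2. After a negative cohort at a high ratio, reduce the stroma first. Adding more may keep an effect hidden.

3. Leave the carcinoma dose unchanged, since cutting it raises the ratio.

4. Check ratios of 0, 0.1, 1, and 2 with your line, then repeat the best. The decline is known from melanoma, and results vary between laboratories.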